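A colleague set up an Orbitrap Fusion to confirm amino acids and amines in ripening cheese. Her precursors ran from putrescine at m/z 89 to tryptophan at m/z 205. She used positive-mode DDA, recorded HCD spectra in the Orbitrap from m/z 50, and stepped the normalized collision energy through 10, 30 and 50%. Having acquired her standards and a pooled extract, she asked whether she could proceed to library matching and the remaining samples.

The method is suitable as it stands. A start at m/z 50 becomes a concern on the Fusion when precursors exceed about 250, because HCD fragments above roughly five times the first mass may be poorly detected. A general method covering such compounds would begin near 85 and collect the smallest fragments separately.

Her heaviest precursor, however, is at 205. Five times 50 is 250, so all of these singly charged precursors and their fragments fall below that limit. Raising the start would only discard useful ions, including those at 70 from proline, 72 from valine and putrescine, and 84 from lysine.

She should keep 50 and carry on with the usual head-to-tail comparison against references over the shared mass range. A remaining precursor at 15–45% of the base peak usually indicates a suitable energy. The fivefold figure is approximate and experience varies among laboratories, so she can check her tryptophan standard's heavier peaks during that comparison. She can then run the batch.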